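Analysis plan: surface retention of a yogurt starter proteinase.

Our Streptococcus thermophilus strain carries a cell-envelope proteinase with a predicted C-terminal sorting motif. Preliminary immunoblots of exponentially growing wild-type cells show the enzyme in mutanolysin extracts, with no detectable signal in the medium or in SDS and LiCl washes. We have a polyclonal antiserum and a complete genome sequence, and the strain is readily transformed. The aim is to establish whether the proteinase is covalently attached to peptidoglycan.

Make the primary analysis a comparison between the wild type and a derivative lacking all sortases. The preliminary pattern cannot decide the matter, since a protein held by strong non-covalent contacts or caught in the wall mesh can also resist both washes and be freed by mutanolysin. The frequency of such behavior is unknown, so it must be tested for this enzyme.

Begin by searching the genome for sortase genes and deleting every one found. A sorting-motif mutant of the proteinase is an acceptable substitute. Also construct a proteinase deletion to establish which bands the antiserum recognizes specifically.

Harvest the strains at the same growth stage and keep the medium. Incubate separate cell samples in buffer alone, in 0.5% SDS for 90 minutes at 25 °C, in 1 M LiCl for 60 minutes at 42 °C, and with mutanolysin in 0.5 M sucrose containing protease inhibitors. Keep both washes, as a protein may yield to only one.

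Calculate cell equivalents as optical density × culture volume, and load equal amounts for every fraction. Accept a run only if the washes extract a protein already known to bind non-covalently.

Examine all five fractions from each strain and apply these rules.

1. If the mutant shows a shift into the medium or either wash, report sortase-dependent anchoring, or motif-dependent anchoring for the motif mutant. Considerable residual signal in its wall digest does not overturn this finding.
2. If the two strains are indistinguishable, draw no conclusion about the bond. Proceed to test retention on purified walls boiled in SDS, or to identify the peptidoglycan-linked peptide by mass spectrometry.
3. If only wild-type fractions are available at writing, report tight wall association that is compatible with sortase anchoring but does not exclude strong non-covalent binding.

Reserve any statement that the bond was directly demonstrated for chemical identification of the linkage.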